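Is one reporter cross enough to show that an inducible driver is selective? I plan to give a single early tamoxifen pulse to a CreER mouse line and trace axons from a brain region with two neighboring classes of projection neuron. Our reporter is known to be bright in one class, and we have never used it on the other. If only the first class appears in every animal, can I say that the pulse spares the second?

You have never seen this reporter label the second class. That matters because a reporter can be bright in one cell type and barely show its captured neighbors, as TRE-tdTomato-sypGFP does with mitral cells in the olfactory bulb. Yours might behave similarly, and more animals would then repeat the omission.

Induce when the second class should be abundantly tagged, and look for its cell bodies and axons. If both are clear, their absence after the early pulse supports selectivity. Otherwise, hold the claim and repeat the early pulse, with the same driver and dose, using a reporter that displays them.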